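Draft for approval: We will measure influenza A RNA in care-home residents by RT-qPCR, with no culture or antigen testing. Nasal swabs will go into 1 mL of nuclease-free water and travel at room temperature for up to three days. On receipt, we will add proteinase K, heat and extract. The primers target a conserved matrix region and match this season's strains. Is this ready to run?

Comments: Strain variation would be most reviewers' concern, but the primers already match what is circulating.

I would question the days that an untreated specimen spends in transit. Biological material keeps changing until it is stabilised, so a late measurement partly reports its age. Antigen-coated assay beads, for example, drift even in a refrigerator, probably because their proteins are unstable, and are best frozen as soon as they are made.

Here nasal RNases travel with the target. I suspect that viral loads would read low, especially from distant homes, which could then appear to have fewer infections.

The protease should be waiting in the tube. It stays active in plain water and keeps SARS-CoV-2 RNA in nasal fluid stable for three days at room temperature, probably by destroying RNases. Influenza needs its own validation, so revise as follows.

1. Prefill tubes with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, and use them within about two weeks.
2. Spike trial tubes with pooled nasal fluid and intact virus, including a level near the detection limit. Proceed if Cq holds across zero, one and three days at the worst transport temperature.
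3. Swab directly into the solution, confirming performance with paired resident swabs.
4. Heat tubes unopened at 37°C and then 75°C, for 30 minutes each, treating them as infectious until inactivation is validated.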